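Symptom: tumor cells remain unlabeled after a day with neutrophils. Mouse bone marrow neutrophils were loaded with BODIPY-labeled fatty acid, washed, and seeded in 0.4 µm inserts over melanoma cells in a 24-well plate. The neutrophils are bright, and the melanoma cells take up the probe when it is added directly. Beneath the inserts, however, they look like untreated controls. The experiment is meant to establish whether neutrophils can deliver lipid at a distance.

**Possible cause.** The membrane may be stopping whatever carries the lipid. Albumin-bound fatty acids and exosomes pass through 0.4 µm pores, but larger microvesicles and budded droplets may stay above them. A blank lower well therefore cannot show that contact is needed.

**Action.** Repeat the experiment with an unfiltered conditioned medium arm.

1. Leave labeled, washed neutrophils in dye-free medium for about 24 hours. Save their last wash.
2. Pellet the cells at 300 × g for five minutes. Recover the medium together with any floating lipid layer, and inspect it for remaining neutrophils.
3. Keep this medium fresh and unfiltered. This matters most, because a routine 0.22 or 0.45 µm filter, a harder spin or freezing can remove or damage the material you are looking for.
4. Put about 500 µL on each well of melanoma cells. Set up inserts in parallel with the same donor-to-recipient ratio. You may add 1 or 3 µm inserts, provided you check that neutrophils do not crawl through.
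5. Pass a separate portion of the medium through a 0.4 µm filter and apply it to neighboring wells.
6. Image at 6 and 24 hours, continuing if fluorescence is still rising. Subtract background and estimate the fraction lost as 1 − (filtered signal / unfiltered signal).
7. Apply the saved wash to recipients to detect carryover, and take confocal stacks to confirm uptake. Filter albumin-bound probe by itself to distinguish adsorption from size exclusion.

**Interpretation.** Signal from both medium and inserts means that contact is dispensable and at least some carriers are small. Signal from unfiltered medium alone also rules out a contact requirement and hints at large carriers. If neither works, examine direct co-culture before proposing contact dependence.

Support for the size explanation is narrow and qualitative. Isolate and image the particles before reporting a mechanism.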